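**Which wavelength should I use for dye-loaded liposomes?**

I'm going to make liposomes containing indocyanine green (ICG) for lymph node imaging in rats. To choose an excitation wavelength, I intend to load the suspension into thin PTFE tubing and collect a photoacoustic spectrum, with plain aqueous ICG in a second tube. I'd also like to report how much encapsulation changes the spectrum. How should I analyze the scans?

**Best answer**

Most people would overlay the two tube spectra and credit any difference to encapsulation. The trouble is your control. At 26.5 μM in 0.81 mm PTFE, plain ICG produces a ring-shaped image and a spectrum some 20 nm redder than its cuvette's, with less difference between the band heights. Whether liposomal ICG behaves similarly is unsettled, so start by checking each preparation separately.

Take cuvette spectra of both, plus copper sulfate and nickel sulfate, all at a peak optical density of 1 per centimeter. Scan them together in identical tubes with a water blank. Look for rings beside the sulfate discs, though a filled disc alone won't validate a curve. At each wavelength, multiply every background-subtracted tube mean by copper's absorbance divided by copper's signal.

Now compare each curve with its own cuvette spectrum. If nickel agrees, keep the scanner's calibration. Set aside any dye curve that disagrees, without sliding it back by 20 nm. Report the absorption change on encapsulation from the cuvettes, and choose a wavelength from the liposome scan only if it passes these checks.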